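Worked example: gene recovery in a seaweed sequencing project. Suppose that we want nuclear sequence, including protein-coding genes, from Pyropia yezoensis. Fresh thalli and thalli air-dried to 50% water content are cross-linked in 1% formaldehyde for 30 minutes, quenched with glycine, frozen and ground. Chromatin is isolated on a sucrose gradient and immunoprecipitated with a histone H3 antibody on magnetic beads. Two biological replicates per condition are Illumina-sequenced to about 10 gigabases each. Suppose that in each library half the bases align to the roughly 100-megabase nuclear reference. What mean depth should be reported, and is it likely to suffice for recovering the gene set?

Let's do the arithmetic first. Half of 10 gigabases is 5 gigabases, which over 100 megabases gives 50-fold depth.

Now we ask what the handling does besides its intended job. Drying may shift nucleosomes at stress genes, but it leaves their sequence intact, and we also have fresh material. Formaldehyde can damage DNA or leave it attached to protein, but this fixation is mild, glycine quenches it, and routine reversal releases the DNA. Grinding frees sulfated polysaccharides that can inhibit enzymes, while the gradient and bead washes remove much of them. Beads may also carry over some unwanted DNA, but our 50% alignment already accounts for that.

The antibody favors nucleosome-bearing DNA, and library amplification can underrepresent this alga's GC-rich sequence. To lose genes, however, we would need severe depletion across their lengths. Gene bodies generally carry nucleosomes, and even a fivefold local shortfall leaves about 10-fold depth in one library.

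We should report about 50-fold mean nuclear depth per library before duplicate removal, equivalent to 100-fold per condition or 200-fold pooled. That is likely to recover nearly the whole gene set, with occasional gaps in repetitive or extremely GC-rich regions.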